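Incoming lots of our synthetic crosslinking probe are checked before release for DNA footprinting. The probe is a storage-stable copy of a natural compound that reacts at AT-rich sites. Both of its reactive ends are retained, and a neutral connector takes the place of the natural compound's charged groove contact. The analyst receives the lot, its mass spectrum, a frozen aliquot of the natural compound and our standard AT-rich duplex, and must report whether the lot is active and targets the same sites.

1. Add matched duplexes with one and two central GC pairs. The deleted contact may have both strengthened AT binding and blocked GC binding, so a sound lot could favor GC and barely touch our standard.
2. Test both compounds under identical buffer conditions, keeping each one's best substrate unsaturated so differences remain visible.
3. Order the duplexes by crosslinked share of total denaturing-gel signal for each compound. Reversal has little precedent and needs measuring.
4. Report activity and targeting separately, because equivalent targeting requires the same order and the same mapped bases.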